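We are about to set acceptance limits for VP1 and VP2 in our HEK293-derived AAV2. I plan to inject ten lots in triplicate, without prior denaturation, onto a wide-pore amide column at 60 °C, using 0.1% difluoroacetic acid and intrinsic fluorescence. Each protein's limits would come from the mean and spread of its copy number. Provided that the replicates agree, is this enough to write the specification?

Separate limits for VP1 and VP2 require separate peaks, and at 60 °C those two overlap. Integration hands part of VP1 to VP2, cutting the apparent VP1:VP2 ratio roughly in half and sometimes reversing which is more abundant. The error repeats with every injection, so agreeing triplicates would carry it straight into your specification.

Equilibrate the column at 25 °C instead. The proteins will elute later and the pair will resolve almost to baseline, perhaps through stronger partitioning into the column's water-rich layer.

Inject 1 μg of each lot undiluted, with excitation at 280 nm and emission at 348 nm. Integrate VP3, the small peak following it, VP1 and VP2, in that order. For each, calculate 60 × its area / the sum of all four areas, and label uncalibrated results as apparent copies per capsid. Confirm the VP1 and VP2 ranking by deconvoluted intact mass spectrometry, without requiring the two detectors to give equal ratios.

Derive your limits from all ten lots at 25 °C, and write that temperature into the specification.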